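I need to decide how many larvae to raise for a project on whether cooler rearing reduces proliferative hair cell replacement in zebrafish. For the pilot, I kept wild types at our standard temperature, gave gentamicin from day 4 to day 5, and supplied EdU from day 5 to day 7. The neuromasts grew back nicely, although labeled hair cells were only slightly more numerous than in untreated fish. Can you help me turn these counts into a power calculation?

Most people would put the pilot's difference and standard deviation into a calculator and accept a very large sample size. More fish will not recover cells that never took up label, though. During a day of gentamicin, much of the regenerative DNA synthesis probably happens before washout, so a severalfold response can look like almost nothing.

Redo the pilot with 500 µM EdU present throughout the 24 hours in 200 µM gentamicin, plus an EdU-only group. Sample both at washout for surviving hair cells, and give the remainder 48 hours in plain medium. Count EdU-positive hair cells in a fixed set of neuromasts and use one mean per larva.

Support for this explanation is limited, and cooling may delay division, so try EdU during exposure, after it and across both at each temperature. Choose a window that captures the response in both conditions.

Then calculate power from the new variances and the smallest worthwhile change in the treated-minus-untreated difference. That is the temperature-by-damage interaction, with larvae as the units you count.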